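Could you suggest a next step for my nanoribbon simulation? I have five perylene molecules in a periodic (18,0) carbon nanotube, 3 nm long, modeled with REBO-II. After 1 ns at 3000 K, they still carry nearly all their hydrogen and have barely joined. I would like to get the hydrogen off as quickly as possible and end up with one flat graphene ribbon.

Aim for partial loss, because hydrogen caps the ribbon's edges, and stripped carbon tends to curl into cages or inner tubes. Stay at 3000 K and raise only the attractive C–H exponent β from 1.4344 to 1.54 Å⁻¹, giving a 3.8 eV bond. Leave freed hydrogen in the cell to reattach. The window is narrow, so scan 1.50–1.57 in steps of 0.01. Choose a product with many hexagons, a nearly planar shape and roughly 0.3 bound hydrogens per guest carbon. Raise β if hydrogen-rich fragments persist, and lower it if bare edges curl.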